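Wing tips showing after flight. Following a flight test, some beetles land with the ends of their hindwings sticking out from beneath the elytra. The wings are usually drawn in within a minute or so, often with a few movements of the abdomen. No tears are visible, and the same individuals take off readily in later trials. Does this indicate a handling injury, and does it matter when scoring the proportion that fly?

This is almost certainly normal wing folding. Beetles often close the elytra before the hindwings are fully stowed, then push the wings into place with the abdomen, which is the movement you are seeing. Intact wings and ready takeoff in later trials give no reason to suspect injury.

Score these beetles as fliers if they met your usual criterion, since how they fold their wings afterwards has no bearing on it. Let them finish before picking them up or closing a lid, so that the tips don't get pinched.

Only note an individual as possibly damaged if a wing stays out for hours, is torn or crumpled, or no longer opens properly. Even then, a flight it has already made still counts.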